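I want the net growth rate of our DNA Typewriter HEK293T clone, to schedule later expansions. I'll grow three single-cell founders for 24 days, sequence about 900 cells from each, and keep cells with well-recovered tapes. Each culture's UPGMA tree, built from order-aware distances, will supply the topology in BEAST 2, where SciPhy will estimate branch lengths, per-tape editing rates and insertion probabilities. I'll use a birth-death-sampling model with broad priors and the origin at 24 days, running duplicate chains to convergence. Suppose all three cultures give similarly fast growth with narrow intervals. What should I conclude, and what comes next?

Agreement would show that the estimate is reproducible, but all three cultures pass through the same recorder and model, so a shared bias would reproduce just as well. Duplicate chains only address convergence, and fixing the UPGMA topology leaves tree uncertainty out of those narrow intervals.

Some worries seem minor. Birth, death and sampling fraction are hard to separate, but I only need net growth, which is usually better constrained. An unusual founder is unlikely to explain three matching results. Filtering on tape recovery should mostly thin the sample, unless recovery tracks growth or editor expression.

The larger risk is how edits become dates. SciPhy allows for tapes filling up, but a constant rate per tape would not capture editing that fades as the editor is silenced. Most edits would then accumulate early, and the model would stretch that period across too much of the 24 days. Errors in the fixed topology could distort the dates in the other direction, by turning shared edits into apparently independent ones on long terminal branches. That would crowd divisions near the origin and could resemble rapid expansion. I am unsure of the net bias, and fixing the origin only sets the total duration. Even a correctly dated tree of 900 cells from a huge population mostly records early branching, so fast early growth followed by crowding could look much like fast growth throughout.

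I would therefore conclude only that the three trees imply similar growth under this model, and schedule expansions from cell counts. I'll count viable cells at each passage and at harvest, correcting for split fractions. The natural log of the cumulative yield divided by 24 gives an independent daily rate to compare with the posterior, while the later passage intervals give the rate I'll actually plan around.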